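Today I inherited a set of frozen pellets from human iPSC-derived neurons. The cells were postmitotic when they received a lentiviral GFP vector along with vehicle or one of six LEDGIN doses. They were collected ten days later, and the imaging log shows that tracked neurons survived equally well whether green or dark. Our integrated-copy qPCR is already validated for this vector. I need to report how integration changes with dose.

Could day 10 be too late? It can be in dividing primary T cells, where reporter-expressing cells appear to be outgrown while silenced proviruses persist, hiding a drug's effect on integration. That requires some cells to multiply or survive better than others. These neurons do not divide, and green and dark cells survived alike, so waiting has not reshaped the population. I will run the usual integration-specific qPCR on these pellets, normalize to a single-copy gene, divide by vehicle and fit the curve. No earlier harvest is needed.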